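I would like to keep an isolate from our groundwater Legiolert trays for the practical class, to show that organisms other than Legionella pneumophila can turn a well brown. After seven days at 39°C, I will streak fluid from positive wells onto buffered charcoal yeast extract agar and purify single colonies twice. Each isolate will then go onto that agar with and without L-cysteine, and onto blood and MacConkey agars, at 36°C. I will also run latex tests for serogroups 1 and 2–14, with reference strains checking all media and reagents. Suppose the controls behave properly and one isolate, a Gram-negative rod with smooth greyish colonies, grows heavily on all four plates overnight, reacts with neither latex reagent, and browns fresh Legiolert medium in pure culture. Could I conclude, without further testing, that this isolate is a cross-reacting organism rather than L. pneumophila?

Your strongest evidence is the growth pattern. L. pneumophila needs supplied cysteine, does not grow on ordinary blood or MacConkey agar, and usually takes about three days to form colonies even on its preferred medium. Your isolate contradicts all of that. A little cysteine carried over with the inoculum can support faint growth on a deficient plate, but it cannot produce heavy overnight growth on three unsuitable media. Your reference strains also exclude a wrongly prepared batch.

The other observations carry less weight. Smooth greyish colonies of Gram-negative rods could be Legionella or many other things, and latex reagents can miss an unusual strain. The negative latex results agree with the plates, though, and they depend on surface antigens rather than nutrition, so they are separate support.

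Could the fast grower be concealing some L. pneumophila that actually causes the browning? The original well may have held both, and a small minority would be invisible on overgrown plates and too sparse to agglutinate. To reach your fresh medium, however, it would have had to accompany the other organism through two successive single-colony purifications while growing far more slowly. With well-separated colonies, that is remote, and nothing you describe suggests a mixture. Browning by the purified culture also removes groundwater chemistry as an explanation, since effectively none of the original sample remains.

None of this shows that the original well was free of L. pneumophila, or how often your trays give false positives, but your lesson needs neither claim. It needs only an organism that is not L. pneumophila and can turn the medium brown, and you can establish both without a species name. Because an unnamed water isolate growing at body temperature could be an opportunistic pathogen, show it in sealed trays under your usual containment rules.

So yes, with those results you can conclude with high confidence that it is a cross-reacting organism, and keep it for the class without further testing.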